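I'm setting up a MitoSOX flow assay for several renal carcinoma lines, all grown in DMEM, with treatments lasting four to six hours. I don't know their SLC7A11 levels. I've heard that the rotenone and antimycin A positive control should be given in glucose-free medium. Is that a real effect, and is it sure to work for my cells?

Yes, the effect is real. In some renal carcinoma lines, the inhibitors scarcely move MitoSOX over that period in normal DMEM, but raise it strongly without glucose. Glucose removal alone contributes little, and the pattern holds at both low and high SLC7A11. It isn't guaranteed for your panel, since laboratories have had mixed results, so make your first run a check.

1. Prepare two media that match in everything except glucose. If you include serum, use dialyzed serum in both, because ordinary serum carries glucose.

2. Set up four conditions per line: vehicle with glucose, inhibitors with glucose, vehicle without glucose and inhibitors without glucose. Rinse off the old medium first.

3. Treat for four hours, using 0.5 µM rotenone plus 100 µM antimycin A. That is far more antimycin than usual, but you can't assume other doses will behave the same way.

4. Stain with 5 µM MitoSOX for 30 minutes, then wash with PBS.

5. Include a viability dye, because cells rich in SLC7A11 die from glucose withdrawal within this window. Pick one whose fluorescence is well away from MitoSOX. Propidium iodide overlaps and won't do.

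6. On the cytometer, gate on live single cells and record median MitoSOX fluorescence. Judge each inhibitor sample against the vehicle from its own medium.

The inhibitor sample without glucose is the one you can least afford to skip. With only the conventional control, a flat histogram could persuade you to throw out good dye. Nor would that histogram show that the cells make no superoxide, since the reason glucose holds the signal down hasn't been worked out.

Write glucose-free medium into your draft protocol now. After this run, keep it for every line that shifts clearly only without glucose, and return to normal DMEM for any line that shifts clearly with it.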